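In ICR mice on standard chow, the uricase inhibitor oxonic acid (as potassium oxonate), gavaged alone at 1.5 g/kg twice daily for one to three days, does not detectably raise plasma urate four hours after the last dose. Scaling up from injection protocols and assuming a rise can therefore cost you an experiment. Results differ between labs, so check this in your own mice.

The likely explanation is incomplete uricase inhibition, though this isn't established. Urate might instead rise and fall before four hours.

One option that raises plasma urate in these mice is to gavage 1.5 g/kg inosine with 1.5 g/kg oxonic acid twice daily for one to three days, freshly suspended in saline and given at 5 mL/kg. Sample four hours after the last dose. Expect about 120 µM, the bottom of the normal human range and far below human hyperuricemia. After one day of dosing, the rise fades over one to three days. Tissue urate does not rise, so measure the compartment you care about before interpreting downstream effects.

Alongside saline, include inhibitor alone as the background control, and inosine alone to catch its own effects. For plasma, immediate dilution in ice-cold 5% perchloric acid and measurement within 24 hours is workable, though not shown to be better than other handling.

To skip inosine or work in another system, first give saline or inhibitor alone for your planned duration, with matched feeding and sample handling. Measure plasma urate about one, two, four and eight hours after the last dose. This shows whether and when urate rises, but not why. If the rise is adequate, use inhibitor alone. If it is brief, work within that window or change the regimen. If it is absent or too small, pilot added inosine.

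Don't assume either outcome with other strains, other doses, longer dosing, injection, fasting, purine-rich diets or rats. In male Kunming mice on standard chow, fasted before sampling, oral potassium oxonate alone at 250 mg/kg daily for seven days does raise serum urate, alongside kidney injury. Strain, duration, dose and assay all differ, so the reason for the contrast is unknown. If you try that regimen, establish the size and timing of the rise and check the kidneys.

If you are repeating a validated injection protocol with the same strain, dose, duration, diet and sampling time, its effect size is the right starting estimate. If inhibitor alone already gives the rise you need, keep using it. Otherwise, add inosine for a modest plasma rise within three days in ICR mice, or pilot another regimen.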